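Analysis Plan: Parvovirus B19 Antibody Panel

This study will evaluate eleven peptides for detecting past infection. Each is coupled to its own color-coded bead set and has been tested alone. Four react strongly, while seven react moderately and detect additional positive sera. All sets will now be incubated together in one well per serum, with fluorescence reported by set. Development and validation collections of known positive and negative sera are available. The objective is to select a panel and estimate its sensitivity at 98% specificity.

The customary analysis counts a serum as covered if any peptide detects it, which can overstate sensitivity when peptides are intermixed on one surface. There, signal typically drops below that of the best peptide alone, even with excess antigen, probably because antibodies seldom reach two identical neighbors. Moderate peptides suffer most.

In this study, each bead carries a single peptide. Putting the beads in one well leaves every peptide's neighbors unchanged, so that penalty should not apply. We will use the customary analysis, with moderate peptides fully eligible and no deduction for pooling.

1. We will record median fluorescence for each serum and bead set, repeating wells that fail the prespecified bead count or plate controls.

2. We will subtract each serum's signal on beads carrying no peptide, to account for its nonspecific binding.

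3. We will set a cutoff for each peptide from the development negatives. A serum will be positive when any included peptide exceeds its cutoff. Because false positives accumulate across peptides, cutoffs will be adjusted jointly to give 98% specificity for the whole panel.

4. We will select peptides by their combined coverage of development positives, keeping any that improves sensitivity at that specificity.

5. Experience with combining peptides varies among laboratories, so routine multiplex verification will include running a subset of sera on both single and combined bead sets to check agreement.

6. We will lock the panel and cutoffs before testing the validation collection, with operators unaware of sample status.

7. We will report sensitivity as detected positives divided by all known positives, and specificity as correctly classified negatives divided by all known negatives. Both will carry 95% confidence intervals, and the best single peptide will be shown for comparison.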